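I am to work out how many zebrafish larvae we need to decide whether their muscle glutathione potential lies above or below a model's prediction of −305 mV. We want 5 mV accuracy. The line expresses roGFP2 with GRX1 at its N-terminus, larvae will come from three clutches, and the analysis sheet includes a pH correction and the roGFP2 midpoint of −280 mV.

Before counting animals, I should ask what they will all have in common. Every value passes through one constant, established for a simpler version of our tool. If the versions differ, each result inherits the same error, and averaging cannot remove it.

I remember the moisture rule for earthworm tests. A percentage of water capacity that suits artificial soil can leave natural soils too dry, because their fine pores hold water tightly. Extra pots would all be too dry as well.

Our equivalent of artificial soil is unfused roGFP2. I'd like to argue that glutaredoxin is only a catalyst, but tethering it changes the protein. A true −310 mV could come out as −300 mV, confidently on the wrong side of the prediction.

The particular fact I need is that GRX1-roGFP2 titrates near −290 mV, against −278 mV for free roGFP2. The evidence is limited and the reason unproven, but a 10 mV bias is twice our allowance. I'll first schedule replicated titrations of both proteins in degassed DTT buffers at pH 7.0, equilibrated for 2–3 hours. Then I'll enter the fusion's midpoint and choose larval numbers from pilot scatter, leaving room for that midpoint's uncertainty.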